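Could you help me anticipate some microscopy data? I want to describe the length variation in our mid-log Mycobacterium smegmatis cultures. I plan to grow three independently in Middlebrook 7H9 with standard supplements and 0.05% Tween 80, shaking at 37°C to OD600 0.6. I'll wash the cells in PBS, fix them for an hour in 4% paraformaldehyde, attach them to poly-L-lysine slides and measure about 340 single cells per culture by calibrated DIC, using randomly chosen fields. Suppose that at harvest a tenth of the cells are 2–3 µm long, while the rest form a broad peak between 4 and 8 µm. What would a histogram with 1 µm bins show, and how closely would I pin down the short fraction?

The medium could influence how many short cells arise, but you are describing cultures grown in this medium, so that doesn't bias your answer. Fixation should change lengths little relative to 1 µm bins.

Each histogram should show about 34 cells in the 2–3 µm bin, a dip at 3–4 µm, and about 306 cells forming a broad hump across 4–8 µm. The binomial standard error is about 1.6 percentage points per culture, giving a 95% interval of roughly 7–13%. Report all three cultures, since real variation between them would widen the overall uncertainty. If they agree, your 1,020 cells will put the short fraction at about 10%, give or take 2 percentage points.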